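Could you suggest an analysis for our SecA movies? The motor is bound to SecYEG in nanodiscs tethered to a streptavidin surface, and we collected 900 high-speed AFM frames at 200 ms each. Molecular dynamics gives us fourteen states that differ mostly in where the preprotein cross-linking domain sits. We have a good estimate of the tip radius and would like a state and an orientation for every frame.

Assign states with a network trained on motion-distorted simulations, and fit orientation afterward. Generate each training image one scan line at a time, with a fresh Gaussian offset from the starting pose (initial standard deviations: 0.9 nm laterally, 2.5° tilt, 5° in-plane). Teach the network both classification and denoising, then align only the chosen state's central structure to each denoised frame.

Knowing your tip cannot rescue static matching, because movement during scanning roughens the edges, which then outweigh the domain. Experimental validation is slim, so compare your populations with independent evidence.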